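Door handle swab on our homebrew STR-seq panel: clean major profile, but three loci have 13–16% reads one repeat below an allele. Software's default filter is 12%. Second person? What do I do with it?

It's most likely stutter. One repeat below is the classic position, and 13–16% is plausible for long alleles or low template touch DNA. A generic 12% filter won't fit every locus on a homebrew panel, and may not fit your polymerase, since even similar high fidelity enzymes can differ about twofold in stutter.

I'd work through it in this order:

1. Look across the profile for minor alleles outside stutter positions. A second person contributing enough to affect three loci should usually show some.
2. Inspect the three sequences. Stutter normally matches its parent, minus one unit from the longest uninterrupted repeat. A different flanking variant or internal structure suggests a real allele.
3. Check read counts. At 200 parent reads, 12% versus 15% is only six reads, well within sampling noise.
4. Compare with single source samples carrying similar alleles at similar input, using the same enzymes. If they also reach 13–16%, the filter is too low.
5. Reamplify the extract twice, if there's enough, alongside the extraction blank and a positive control. Sporadic excesses suggest low template effects, but recurrence alone doesn't prove a mixture, since stutter recurs too.

If nothing else appears, report it as consistent with a single source with elevated stutter. If independent alleles reproduce and the blank is clean, treat it as a mixture, unsurprising on a door handle, although the minor may be too weak to compare.

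For future runs, set locus or allele specific filters at mean stutter plus three standard deviations, including low input samples. Recheck them whenever you change polymerase or lot.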